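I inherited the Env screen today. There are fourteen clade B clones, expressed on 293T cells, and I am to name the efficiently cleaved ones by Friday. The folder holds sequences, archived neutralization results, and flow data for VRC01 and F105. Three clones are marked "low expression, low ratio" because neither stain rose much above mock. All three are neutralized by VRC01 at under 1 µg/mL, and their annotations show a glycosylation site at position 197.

Both stains are flat in clones that can carry the 197 glycan, and that catches my eye. It can shield the CD4 binding site on a properly cleaved trimer. Since both labels in the folder depend on VRC01, both could be wrong. The neutralization results don't settle it, because sensitive Envs can still stain faintly.

I need expression measured elsewhere on the protein, so I'll run 2G12 and PGT121, in case one epitope is absent. Alongside them I'll titrate PGT151, PGT145, F105, b6 and 39F. Each gets its own score, (antibody − mock)/(marker − mock), with thresholds from cleaved and uncleaved controls on the same marker.

A clone stays if PGT151 is strong and the three non-neutralizing antibodies are weak. It goes if those bind strongly. If it is expressed but binds neither group, I'll leave it open. PGT145 counts only as support.

Survivors and open cases then need comparison with their cleavage-defective mutants and a blot of immunoprecipitated plasma membrane Env. The precedent is narrow, so Friday's list will be provisional.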